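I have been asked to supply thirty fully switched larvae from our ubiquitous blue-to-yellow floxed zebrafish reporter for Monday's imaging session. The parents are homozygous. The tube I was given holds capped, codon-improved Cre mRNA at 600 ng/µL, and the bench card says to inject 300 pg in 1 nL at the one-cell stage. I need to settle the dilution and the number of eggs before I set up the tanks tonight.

Larvae change colour throughout when enough Cre is present early to recombine the reporter in every lineage. Picogram doses fall short when the injected material is TAT-Cre protein, probably because nothing replaces the enzyme, and then about 1 ng is needed. My tube contains mRNA, however. The embryo will translate each molecule many times, so I have no reason to raise the amount on the card. I will use 300 pg as written.

For a 1 nL drop I need 300 ng/µL, so I will mix equal volumes of stock and RNase-free water and keep the tube on ice. I can expect a little over half the embryos to stay healthy, and most of those to convert completely. That makes about one usable larva for every two eggs, so eighty eggs should cover my thirty with some to spare.

I will also set aside uninjected and mock-injected siblings. On day four I will pick normally formed larvae that are evenly yellow and have no blue left, since yellow alone would not exclude a mosaic.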